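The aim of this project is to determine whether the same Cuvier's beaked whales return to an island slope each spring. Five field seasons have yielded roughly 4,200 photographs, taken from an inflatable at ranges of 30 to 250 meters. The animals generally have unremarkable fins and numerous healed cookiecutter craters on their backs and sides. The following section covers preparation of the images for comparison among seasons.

Healed cookiecutter bites are depressions, and their relief can be more apparent at a slant than from directly alongside. Requiring a close broadside fin could thus make a returning whale look like a newcomer.

Readable detail will therefore be the only condition for retention. Approaching, departing, faraway, and partial views all qualify, as do clear views of unscarred whales. Within each surfacing, we will select every animal's best image per body region, side, and angle.

Scar image quality will equal focus (excellent 1, moderate 4, poor 9) plus contrast (ideal 1, reasonable 3, poor 9). The classes are excellent (2–4), good (5–7), fair (10), and poor (12 or above). Points for angle (perpendicular 1, slight 2, oblique 9) and visibility (complete 1, obstructed 8) will be added only when rating fins.

We will tabulate view, mark type, location, and scar count. Two examiners must confirm each return from a conspicuous feature, with multiple body marks for indistinct fins. Since support for slanted views is only qualitative, we will match one season both with and without them.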